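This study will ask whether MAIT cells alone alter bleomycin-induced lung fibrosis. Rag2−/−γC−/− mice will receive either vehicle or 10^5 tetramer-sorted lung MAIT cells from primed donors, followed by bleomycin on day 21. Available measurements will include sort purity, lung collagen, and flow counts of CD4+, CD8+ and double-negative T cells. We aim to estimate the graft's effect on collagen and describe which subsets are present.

Because sorting leaves conventional T cells that later expand, both arms will receive anti-CD4 and anti-CD8 (0.1 mg each, intraperitoneally) on days 2 and 6 only. We will analyse all three MAIT subsets and interpret collagen differences as effects of a mixed graft. Assuming a double-negative graft would be mistaken, since this schedule eliminates contaminants with little lasting change in MAIT frequency or composition. As preservation rests on limited descriptive evidence, additional recipients with and without antibodies will provide day 21 counts of each subset and of tetramer-negative T cells.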